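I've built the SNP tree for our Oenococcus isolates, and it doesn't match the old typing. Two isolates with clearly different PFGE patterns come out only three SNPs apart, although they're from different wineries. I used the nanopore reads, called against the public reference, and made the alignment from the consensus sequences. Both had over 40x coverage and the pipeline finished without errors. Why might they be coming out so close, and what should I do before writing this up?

They may really be close relatives. Prophages, insertions and rearrangements change PFGE patterns without adding core SNPs, and different wineries often share commercial starters.

First, though, rule out your consensus step filling uncalled positions with reference bases, which hides differences even at 40x. Rebuild with low-depth and ambiguous sites masked as N, and count the positions actually compared. If both isolates also look nearly identical to the reference, suspect the calling or filtering. Check the barcode sheet and input files for a duplicated sample too.

Then assemble each with Flye, compare them directly with dnadiff, and digest them in silico with your PFGE enzyme. If that reproduces the gels, report the direct SNP distance alongside the structural differences. Otherwise, repeat PFGE and sequencing from the same single-colony cultures.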